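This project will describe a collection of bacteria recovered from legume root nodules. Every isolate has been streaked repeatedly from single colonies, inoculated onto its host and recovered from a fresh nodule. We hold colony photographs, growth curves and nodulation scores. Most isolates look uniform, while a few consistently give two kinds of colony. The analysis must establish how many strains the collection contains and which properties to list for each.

Any isolate with two colony types will be handled as a suspected mixture. Different bacteria can found one colony together and share a nodule, so persistence through our purification does not demonstrate dimorphism.

After fingerprinting three independent cultures by BOX-PCR, we will suspend single colonies in buffer containing sodium deoxycholate and vortex at maximum speed for five minutes. Because no concentration is established, we will run a dilute series with a detergent-free control and choose a level that both types survive. Dilution plates will be incubated for at least a week.

Several colonies of each type will then be tested for breeding true, meaning one morphology and a reproducible fingerprint on subculture. Each line will be inoculated alone onto plants, beside uninoculated controls, and identified by 16S rRNA and housekeeping gene sequences. Non-nodulating lines will be retained.

Stable, genetically distinct lines will count as separate strains and be measured afresh. We will consider dimorphism for genetically matched types, especially where dispersed cells regenerate both. Remaining cases will be listed as having unresolved purity.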